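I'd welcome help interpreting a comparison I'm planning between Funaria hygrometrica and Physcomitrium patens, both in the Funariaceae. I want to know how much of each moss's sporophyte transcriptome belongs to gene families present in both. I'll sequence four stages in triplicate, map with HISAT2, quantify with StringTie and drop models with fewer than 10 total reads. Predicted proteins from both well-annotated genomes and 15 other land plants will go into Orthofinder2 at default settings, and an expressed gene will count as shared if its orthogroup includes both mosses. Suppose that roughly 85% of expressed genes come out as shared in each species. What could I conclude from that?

A sporophyte being dissected experiences wounding and drying, and can begin changing transcription within minutes. That mainly alters transcript abundance, however, whereas this measure asks only whether a gene reaches ten reads across twelve libraries. Shifting the percentage appreciably would require many hundreds of otherwise silent genes, heavily biased towards shared or unshared families, which is unlikely with ordinary prompt harvesting.

OrthoFinder could also miss distant homologues and label them unshared. These mosses belong to one family, though, so most corresponding proteins should be readily recognisable, and both genomes are well annotated. Missed short or rapidly evolving proteins might plausibly cost a few percentage points, and recovering them would only strengthen the finding.

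The result would support the conclusion that a large majority, about 85%, of the genes detectably expressed in each sporophyte belong to families present in both mosses. The remaining 15% have no detected family member in the other moss, although some may have relatives in other plants. The figure describes genes, so the shared fraction of transcript abundance would require summing their TPM values. Whether the counterparts are expressed at similar levels or stages is a separate comparison that the same data can support.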